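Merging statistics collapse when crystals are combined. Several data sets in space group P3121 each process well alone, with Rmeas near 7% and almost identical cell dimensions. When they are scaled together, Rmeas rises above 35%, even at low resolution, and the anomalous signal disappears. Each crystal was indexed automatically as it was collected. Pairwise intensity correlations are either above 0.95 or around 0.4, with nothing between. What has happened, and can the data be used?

The crystals have almost certainly been indexed in two different ways, and the data should be fully usable. In P3121 the lattice has higher symmetry than the structure, so two settings give identical cells but different intensities. Autoindexing picks either at random. Matching pairs correlate above 0.95, while mixed pairs average unrelated reflections, which ruins Rmeas and the anomalous signal.

Take your best data set as the reference and reindex those that correlate poorly with it using the operator (-h, -k, l). This preserves the hand, so the anomalous differences keep their signs. Apply it to the unmerged data, then scale everything again. POINTLESS does this automatically when given a reference, as does XDS with REFERENCE_DATA_SET, and dials.cosym needs no reference. If you already have a model or heavy atom sites, match their setting.

All pairwise correlations should now be around 0.95, with Rmeas close to the individual values and the anomalous signal restored. Drop any crystal that still lowers the anomalous correlation.

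If reindexing does not help, the two groups are probably non-isomorphous, so merge each separately. A correlation of 0.4 between settings can simply reflect the shared falloff with resolution, but run an L-test on individual crystals, since partial twinning follows the same operator. Supply the reference at future collections to prevent a repeat.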